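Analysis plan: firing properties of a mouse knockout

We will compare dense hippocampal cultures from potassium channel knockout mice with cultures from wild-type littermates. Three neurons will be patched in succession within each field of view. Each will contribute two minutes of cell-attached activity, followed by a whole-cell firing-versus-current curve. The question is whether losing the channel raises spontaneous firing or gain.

Time since the latest pipette approach will be fixed at 10 minutes for both genotypes. The operator will use minimal pressure, timestamp every seal and failed attempt, and reset the timer at each. Cell-attached logging will start when the timer ends, followed by break-in and current steps. Earlier spikes will be excluded.

We require this because patching mechanically evokes a calcium wave that can raise neighbors' excitability for several minutes. Recording immediately could make whichever genotype needs more attempts, or spreads the wave further, look more excitable. Neither using bath solution in the pipette nor screening for constant input resistance guards against this.

The effect is known from neighboring cells in rat cortical cultures at room temperature, so we will verify the interval in mouse pilot pairs. A recovered cell will receive steps before a neighbor is approached, and again 2, 5 and 10 minutes after sealing. Cells showing a prolonged depolarization during the approach will be analyzed separately to avoid diluting the change. We will lengthen the interval if threshold and gain have not returned, or if cell-attached rates in one-minute bins still drift.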